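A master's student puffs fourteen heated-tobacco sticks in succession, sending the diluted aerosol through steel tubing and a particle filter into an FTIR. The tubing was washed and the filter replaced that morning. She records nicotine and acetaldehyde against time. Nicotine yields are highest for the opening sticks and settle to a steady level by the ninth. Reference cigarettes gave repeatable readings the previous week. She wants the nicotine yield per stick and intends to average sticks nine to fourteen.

**Question 1. Does the steady level represent the product?**

It probably underestimates the yield. Condensate accumulating in the tubing and filter can absorb nicotine and release it slowly, so successive peaks become smaller and later. Cigarettes may not show this behaviour, so their repeatability offers no assurance.

**Question 2. Which sticks should she use?**

She should use the earliest ones, while nicotine still peaks with acetaldehyde. For each stick, she subtracts acetaldehyde's peak time from nicotine's and calculates Y = Q × ∫(C − background) dt, including the tail. Q is total diluted flow and C is diluted mass concentration, at matching temperature and pressure. She keeps sticks from the first onward, stopping before the delay grows or the yield falls. Three or four is only a starting guess, because evidence across rigs is thin.

**Question 3. How can she confirm her choice?**

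Washing the tubing and replacing the filter should restore the original signal and timing. She should then repeat several short, clean runs, report the mean and spread of their averages, and compare with pad collection and chromatography.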